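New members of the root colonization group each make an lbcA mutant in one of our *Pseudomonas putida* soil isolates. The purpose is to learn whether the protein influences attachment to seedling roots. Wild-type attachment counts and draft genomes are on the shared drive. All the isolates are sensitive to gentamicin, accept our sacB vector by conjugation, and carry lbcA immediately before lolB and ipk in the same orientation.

1. Replace lbcA with aacC1 transcribed toward lolB. Our standard in-frame deletion could lower expression of the essential lolB and ipk by removing a promoter or destabilizing their RNA. Precedent in *P. aeruginosa* favors this replacement over both the deletion and the reversed cassette.
2. Include the cassette's promoter and omit downstream terminators, including omega elements, so that transcription can reach both genes.
3. Retain lolB's ribosome-binding site, start codon and any overlap with lbcA, because the message must still be translated.
4. Resolve integrants on sucrose with gentamicin, which kills cells that revert to wild type.
5. Confirm that neither vector nor intact lbcA remains, because unresolved integrants also resist gentamicin.
6. Keep the cassette in the finished strain, since removing its promoter could be lethal.
7. Quantify lolB and ipk transcripts beside wild type. The precedent covers one strain of another species, and promoter rescue is only a proposed explanation.
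8. Restore lbcA alone in trans before interpreting attachment, because altered expression of its neighbors could also change the cell surface.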